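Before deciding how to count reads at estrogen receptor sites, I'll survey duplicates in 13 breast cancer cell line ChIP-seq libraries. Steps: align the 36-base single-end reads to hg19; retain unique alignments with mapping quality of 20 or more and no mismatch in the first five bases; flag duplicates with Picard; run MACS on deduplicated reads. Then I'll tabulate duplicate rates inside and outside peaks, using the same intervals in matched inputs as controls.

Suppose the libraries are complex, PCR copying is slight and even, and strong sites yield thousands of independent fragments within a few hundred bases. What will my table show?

With single-end reads, Picard flags reads sharing a 5′ position and strand, whether or not they came from the same molecule. A 300-base site offers only about 600 such combinations. If 3,000 independent fragments land there, at least 80% must be flagged, even without PCR copying. Sparse background reads rarely coincide.

Repeats and collapsed regions of hg19 could also produce pile-ups that get called as peaks. To explain the excess, though, they would have to supply much of the signal in your peaks. Your uniqueness and quality filters remove most ambiguous alignments, and surviving artefacts should generally show high duplication in the matched inputs too. They may account for a few intervals, but hardly the overall pattern.

Your table should show much higher duplicate rates inside peaks than outside, rising with peak strength and reaching well over half at the strongest sites. Rates outside peaks, and in the same intervals in the inputs, should stay low, near the PCR baseline. Most duplicates in strong peaks will be independent fragments, so removing them would compress real differences in binding. Calling peaks on deduplicated reads is fine, but for these libraries I would retain duplicates when counting within them.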